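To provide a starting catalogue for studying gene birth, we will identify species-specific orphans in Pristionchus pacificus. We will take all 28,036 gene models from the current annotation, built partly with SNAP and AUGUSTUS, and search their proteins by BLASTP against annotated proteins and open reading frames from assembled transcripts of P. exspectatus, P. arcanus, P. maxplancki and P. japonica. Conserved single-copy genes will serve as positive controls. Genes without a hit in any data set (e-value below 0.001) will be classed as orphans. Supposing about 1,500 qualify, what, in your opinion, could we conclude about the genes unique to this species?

The search is a reasonable way to find gene models without detectable relatives. Four closely related species, a permissive threshold and the inclusion of transcripts all reduce the chance of missing a homologue.

However, a model can also lack a match because it is not a real gene. SNAP and AUGUSTUS sometimes predict coding sequence in noncoding DNA, on the wrong strand or in the wrong frame. Could this happen often enough to matter? The 1,500 orphans are only about 5% of the annotation, and the filter concentrates errors, since most real genes find a match and most invented proteins do not. For illustration, if just 2% of models were spurious and unmatched, they would supply about 560 orphans, over a third of the list. Conserved single-copy controls show that the search works, but cannot reveal this problem. Nor would length or exon count settle it, because young genes and false predictions both tend to be short and simple.

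Candidates therefore need independent support. Check their strand and splice junctions against stranded RNA sequencing or full-length transcripts from P. pacificus, and seek evidence of translation from ribosome profiling or peptides. Keep unsupported models as unresolved, since some may be expressed only rarely. Then align the supported loci to the syntenic regions of the sister genomes to distinguish new genes from unannotated or rapidly diverging ones.

As designed, the study would show that about 1,500 predicted proteins have no detectable match in these data sets. That is a useful candidate list, but a substantial share could be artefacts, so it would establish neither how many genes are unique to P. pacificus nor what such genes are like.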